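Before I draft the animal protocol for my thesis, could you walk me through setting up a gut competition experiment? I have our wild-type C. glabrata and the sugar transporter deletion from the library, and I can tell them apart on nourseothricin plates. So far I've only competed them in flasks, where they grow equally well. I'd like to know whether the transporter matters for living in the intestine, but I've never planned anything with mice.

Give each mouse a 1:1 mixture and follow the strain ratio in stool. Equal growth in flasks is a good starting point, since a gut defect won't just reflect general sickness.

1. Confirm the deletion and use the library's exact parent as your wild type, because background differences, especially auxotrophies, can affect fitness.
2. Ask your veterinarian about gavage training, containment, monitoring and humane endpoints. Request a pilot of four mice, then roughly ten per experiment across at least four cages, plus a repeat and a complemented strain comparison.
3. Acclimatize six to eight week old C57BL/6 mice for a week. Pilot wild type on plain water to preserve bacterial competitors. Low carriage can last three weeks, but results vary between labs, and your mice may well clear it within days. Write in a fallback for clearance or sparse counts: ampicillin at 1 mg/mL in drinking water, starting several days before dosing.
4. Check baseline stool for yeast, then gavage about 10⁸ washed cells in 100 µL. Plate the inoculum to measure the actual ratio.
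5. Collect fresh pellets on days 1, 3, 7, 10 and 14, and cecal contents at the end. Plate weighed samples on YPD with chloramphenicol, then replica plate 100 to 200 colonies onto nourseothricin. At low burdens, even plating the whole homogenate may yield too few, so check this in the pilot.
6. Divide each mutant to wild type ratio by the input ratio and analyze the logarithms, accounting for cage. Report your detection limit and the fraction of mice still positive.

A steadily falling index that complementation restores implicates the transporter. Keep the diet constant, since both diet and antibiotics alter available sugars and could hide a defect.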